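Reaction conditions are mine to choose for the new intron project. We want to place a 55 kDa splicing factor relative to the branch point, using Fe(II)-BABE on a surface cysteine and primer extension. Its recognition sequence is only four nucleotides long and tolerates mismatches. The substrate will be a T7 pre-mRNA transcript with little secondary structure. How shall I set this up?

So forgiving a motif will recur by chance, and little here is folded away. When accessible near matches abound, a binder distributes itself among them and its signal loses contrast. My factor could cut throughout the intron, and I'd wrongly report no preference for the branch point.

I want something else occupying those positions. That is probably why dilute nuclear extract can outperform purified components, even while quenching some radicals.

I'll start with 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate, plus 0.1 µM RNA and a nine- or twelvefold excess of conjugate. Since the gain for this factor is unknown, I'll also omit extract from one series. I'll normalise the lanes, divide by matched mock-conjugated cysteine-free controls, and proceed with whichever mixture repeatedly gives the highest ratios.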